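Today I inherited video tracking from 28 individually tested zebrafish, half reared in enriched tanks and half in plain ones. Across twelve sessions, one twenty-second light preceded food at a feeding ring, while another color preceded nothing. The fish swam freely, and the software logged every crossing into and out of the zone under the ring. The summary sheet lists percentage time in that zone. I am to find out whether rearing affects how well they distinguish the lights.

That zone works like a rat's food magazine. One fish might hover there, another dart through repeatedly, and another just arrive early. Styles could also shift with training or rearing. Time alone could make a darting learner look poor, and a ratio of times would not rescue it. I need to let each fish's behavior determine its weights.

First I'll extract three numbers per trial: entries, percentage of cue time in the zone, and 20 minus first-entry latency in seconds. Trials without zone activity get three zeros. Fish already inside at onset need a fixed rule, so I'll assign a latency of zero.

Each fish gets its own three-column matrix, with one row per trial and both lights and all sessions pooled. If discrimination emerges late, early variance could dominate, so I'll consider one later window for everyone.

I'll z-score each column within the fish, subtracting its mean and dividing by its standard deviation. Doing that separately by light or session would erase the differences I want.

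Then I'll run principal component analysis separately for every fish, without cue labels. A trial's first component score is PC1 = w1 × z(entries) + w2 × z(time) + w3 × z(reversed latency), using that fish's loadings, signed so higher means stronger approach.

After averaging by fish, cue and session, I'll test rearing × cue and rearing × cue × session in a mixed ANOVA, and analyze and report all three raw measures alongside. A difference confined to raw measures suggests style, while one persisting in PC1 better supports a discrimination difference. Overall response levels must come from raw values.

The evidence comes from one laboratory's rodents, false-positive rates are untested, and individual loadings make scores imperfectly comparable. I'll inspect each fish's loadings and curves, checking that PC1 follows its clearest measure and has not merely captured session drift. I'll call a fish a nonlearner only if every measure agrees.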